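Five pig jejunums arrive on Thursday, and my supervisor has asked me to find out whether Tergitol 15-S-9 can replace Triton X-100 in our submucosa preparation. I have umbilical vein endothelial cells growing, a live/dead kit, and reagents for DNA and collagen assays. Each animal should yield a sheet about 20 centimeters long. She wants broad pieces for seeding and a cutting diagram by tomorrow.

Most people would run a blade down the middle and give each detergent one long half. That pairs by pig, but I could end up with the smooth region in one bath and the neighboring wrinkled region in the other. Smooth tissue can be ahead by something like 40 viability points after a week, so the weaker detergent could win just by getting that side. Neither of my biochemical assays would warn me.

Since we need broad pieces, I will cut across the gut, making sure each contains both textures. I will photograph them with the serosa off and draw lots for detergent within each pig. Smooth and wrinkled areas will be sampled separately through day 7, as a first-day lead may not last.

That gives me two Tergitol-minus-Triton differences per pig, one for each texture. Each gets a mean and confidence interval across the five pigs, and I will merge them only if they agree. The regional effect has not been widely confirmed, so I will also measure smooth minus wrinkled under each detergent.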